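Have I ever told you how cell biologists can overcount autophagy? They block the breakdown stage of this recycling process and count the fluorescent spots that accumulate. With long exposures, counts can shift even in mutants incapable of autophagy, possibly because the drug upsets other processes. Healthy-looking cells won't reveal this. A drug can do its advertised job and still move the readout by another route.

That brings me to your proposal.

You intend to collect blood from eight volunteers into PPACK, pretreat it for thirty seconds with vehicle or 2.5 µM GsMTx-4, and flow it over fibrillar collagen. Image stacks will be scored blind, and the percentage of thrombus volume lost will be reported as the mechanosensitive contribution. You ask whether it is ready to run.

Your estimate also depends on a drug having only one route to the readout, and any additional route will be booked to the intended target. Your lost volume corresponds to their extra spots, and your additional route is known. At 2.5 µM, GsMTx-4 takes about 40% off calcium responses through P2X1. That ATP-gated channel remains active in whole blood and enlarges thrombi, so your percentage may well be too high.

The autophagy people can shorten exposure until their mutant stops responding. You have no established window of that sort, so disable the second route before you start. Add two solvent-matched arms for every volunteer, one with 1 µM NF449 to block P2X1 completely, and one with NF449 plus GsMTx-4. Take your estimate from 100 × (1 − combined/NF449 alone). If NF449 alone looks like vehicle, check for desensitised P2X1 or a failed antagonist before interpreting it. With those additions, book your volunteers.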